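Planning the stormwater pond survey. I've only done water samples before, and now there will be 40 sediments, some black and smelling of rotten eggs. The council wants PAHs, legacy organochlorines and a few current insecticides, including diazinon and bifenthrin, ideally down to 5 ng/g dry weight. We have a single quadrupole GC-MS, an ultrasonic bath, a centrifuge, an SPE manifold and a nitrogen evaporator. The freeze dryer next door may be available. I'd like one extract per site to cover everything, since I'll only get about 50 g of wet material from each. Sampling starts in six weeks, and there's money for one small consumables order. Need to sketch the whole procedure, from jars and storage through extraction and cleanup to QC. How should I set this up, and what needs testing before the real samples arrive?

I'll sonicate 10 g wet sediment with sodium sulfate in 3 × 30 mL acetone/hexane (1:1), centrifuge and exchange into hexane. Samples get frozen in half-filled, solvent-rinsed glass jars, with moisture measured separately, since freeze drying risks losing lighter PAHs.

The smell suggests sulfur, which I'll remove with acid-activated, well-rinsed copper granules (10–40 mesh), added until they stay bright and refrigerated overnight. Fine powder can degrade diazinon, but granules should largely spare it. Then come 1 g Florisil cartridges, 10 mL hexane/acetone (9:1), evaporation to 0.5 mL and SIM with internal standards.

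Each batch of 20 needs a blank, duplicate, matrix spike and reference sediment, with deuterated surrogates throughout.

Before ordering, I'll include enough for trials: seven black sediment replicates spiked at 5 ng/g, plus unspiked controls, aiming for 70–120% recovery and no sulfur peak. Granules are unproven in sediment at this level, so tetrabutylammonium sulfite is my fallback. If sensitivity falls short, I'll concentrate further or outsource the insecticides for MS/MS.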